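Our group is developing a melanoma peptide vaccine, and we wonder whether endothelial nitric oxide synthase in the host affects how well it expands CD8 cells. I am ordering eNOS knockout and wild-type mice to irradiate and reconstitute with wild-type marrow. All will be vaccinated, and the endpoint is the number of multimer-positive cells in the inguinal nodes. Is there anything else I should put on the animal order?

Order enough to leave some of each chimera type unvaccinated, and add unirradiated mice of both genotypes, with and without vaccine. These let you see whether each kind of node recruits lymphocytes normally. With only two vaccinated groups, a shortage of incoming precursors would pass for weak proliferation.

The concern comes from iNOS, where deficiency plus irradiation can prevent trapping and flip the apparent result, despite normal swelling in intact knockouts. Evidence is modest even there. For eNOS, its vascular role is simply a reason to look.

Choose a harvest day ahead of effector release, and count all cells and bystander lymphocytes as well as multimer-positive cells. For both of those broader counts, calculate exp(mean ln vaccinated count − mean ln unvaccinated count) within each group. Estimate differences in swelling from the group-by-vaccination interaction, with confidence limits.

Treat your endpoint as expansion only where swelling matches, then compare the effect with that in unirradiated animals. If knockout hosts barely enlarge while controls do, draw no conclusion about proliferation, and consider endothelial conditional deletion.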